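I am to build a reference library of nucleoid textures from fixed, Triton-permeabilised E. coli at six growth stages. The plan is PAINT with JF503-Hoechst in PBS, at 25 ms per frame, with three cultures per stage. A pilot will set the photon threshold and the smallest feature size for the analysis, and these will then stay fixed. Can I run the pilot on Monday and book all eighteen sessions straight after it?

Before booking, I should ask what the pilot will lock in. One item, the imaging medium, is there only because the method makes no demands on it. But a dye that needs no help to blink may still shine differently in different solutions, probably because its immediate surroundings change. Any limit calibrated from its brightness then belongs partly to the solution.

Here binding does the blinking, and PBS is the default. For this probe, PBS happens to be a dim choice. My pilot would set the smallest feature too coarse, and if I changed buffer halfway through, later cultures would pass the threshold more easily than earlier ones.

So the buffer gets settled first. JF503-Hoechst is brighter in 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl, where precision improves from about 18 to 12 nm. Binding times stay similar, so I needn't avoid the thiol for fear of extra blinking. I'll make it fresh and adjust to pH 8.0 after adding the MEA. On Monday I'll image the same cells in both buffers at identical settings, with three washes between, and compare photons per frame and nearest-neighbour precision before merging localisations. Once the gain is confirmed, I'll set the thresholds in the Tris recipe and book every session with it.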